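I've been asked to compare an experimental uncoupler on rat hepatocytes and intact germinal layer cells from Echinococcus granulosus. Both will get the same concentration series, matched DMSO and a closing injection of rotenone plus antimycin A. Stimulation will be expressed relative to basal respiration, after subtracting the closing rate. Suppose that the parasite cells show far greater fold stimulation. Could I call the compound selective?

I would be comparing two ratios whose denominators both depend on how well an inhibitor works. If it works poorly in one sample, too much is subtracted, the denominator shrinks, and an ordinary response looks spectacular. Weak inhibition in the parasite could therefore pass for selectivity, and I might promote a compound that is just as hard on liver.

I have grounds to wonder. Intact germinal layer cells of E. multilocularis can respond to uncouplers while showing no response to this pair, so their remaining oxygen use can't be assumed non-mitochondrial. The evidence is slim and the cause unknown, which makes this only a suspicion for E. granulosus.

I'll first test the pair against vehicle in both cell types. A clear plateau in each would justify the correction. If only the hepatocytes respond, I'll analyse both without it, taking the compound's rise after oligomycin as a fraction of each well's preceding rate. I'll titrate FCCP in each as a reference, compare effective concentrations as well as peaks, and confirm with TMRE that membrane potential falls.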